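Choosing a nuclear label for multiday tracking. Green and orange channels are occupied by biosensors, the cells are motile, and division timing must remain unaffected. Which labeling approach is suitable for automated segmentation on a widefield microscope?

Use a stably expressed near-infrared histone fusion, such as H2B-miRFP670 or H2B-iRFP670, imaged through a Cy5 filter set. It separates well from green and orange biosensors, uses relatively gentle red excitation and doesn't dilute over days. It also stays on chromosomes during mitosis, which helps software link mothers to daughters.

Deliver it by lentivirus under EF1α or PGK, aiming for 20 to 30% transduction so most positives carry one copy. PiggyBac works if virus is inconvenient. Sort a narrow, moderate brightness band, since uniform nuclei segment better and very high expression can disturb mitosis. These proteins need biliverdin, so if the signal is weak, try supplementing with 5 to 25 µM before increasing illumination.

Start with a 10x or 20x objective, 2 by 2 binning and exposures of 100 to 300 ms at low LED power, using hardware autofocus. Image every 5 to 10 minutes, or often enough that cells move less than one nuclear diameter between frames. StarDist or Cellpose followed by TrackMate, with track splitting enabled, is a good starting pipeline. Flat-field correction helps, as does tiling adjacent fields so motile cells aren't lost at the edges.

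If you can't engineer the cells, try SPY650-DNA or SiR-DNA at the lowest usable concentration, around 100 to 250 nM for the latter. DNA dyes can cause damage and delay G2 under repeated illumination, so they need closer validation. H2B-HaloTag with JF646 is better when the infrared protein is too dim, while a nuclear-localized miRFP670 suits cells that tolerate tagged histones poorly, although it disperses at mitosis. Avoid Hoechst for multiday imaging because of phototoxicity.

Before committing, run one full-length pilot comparing labeled cells under the complete imaging protocol with labeled and parental cells in transmitted light only. Comparing about 50 division intervals per condition will separate a substantial effect of the label from one of the light.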